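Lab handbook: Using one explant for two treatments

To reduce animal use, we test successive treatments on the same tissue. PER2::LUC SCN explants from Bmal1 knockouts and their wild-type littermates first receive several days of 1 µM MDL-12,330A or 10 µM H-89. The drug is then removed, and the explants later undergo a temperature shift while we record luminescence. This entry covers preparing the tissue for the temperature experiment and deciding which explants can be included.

Allow for two medium changes, days apart, between treatments. Knockouts usually remain arrhythmic after just one, so starting the temperature shift then would confuse leftover suppression with a temperature effect.

1. Collect about a week of baseline before adding drug. Each knockout has its own irregular pattern, which you will need as a reference.
2. End drug exposure by placing the insert in a new dish with 1.2 mL of warm, drug-free medium and 0.1 mM luciferin. Seal it and record at 36 °C, keeping conditions the same as at baseline.
3. Keep recording for three to seven days, long enough for several of the explant's slowest cycles. Expect cycling littermates and mostly silent knockouts. Littermate recovery does not show that the knockouts are ready or that they are damaged.
4. **Repeat the transfer into fresh medium.** This is when most knockouts restart. It is needed even with H-89, despite that inhibitor being reversible. Do not substitute additional first-day rinses, because nobody has shown that they work.
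5. Record for a week or more, so that you can distinguish sustained cycling from a single response to the medium change.
6. Put littermates and vehicle controls through both transfers to keep handling equal. Move a separate set of knockouts into fresh inhibitor each time, which reveals whether the manipulation itself triggers cycling.
7. Detrend the traces and compare successive peak intervals with baseline. Accept uneven cycles, because knockouts average roughly 18 hours with wide scatter and would fail a strict 24-hour criterion.
8. Log the proportion recovered after each transfer. Only now should you exclude explants, test viability or begin the temperature shift.

This practice rests on limited observations at these doses. The mechanism, the ideal gap and its relevance to other clock mutants are unknown, so use the log to check it in our hands.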